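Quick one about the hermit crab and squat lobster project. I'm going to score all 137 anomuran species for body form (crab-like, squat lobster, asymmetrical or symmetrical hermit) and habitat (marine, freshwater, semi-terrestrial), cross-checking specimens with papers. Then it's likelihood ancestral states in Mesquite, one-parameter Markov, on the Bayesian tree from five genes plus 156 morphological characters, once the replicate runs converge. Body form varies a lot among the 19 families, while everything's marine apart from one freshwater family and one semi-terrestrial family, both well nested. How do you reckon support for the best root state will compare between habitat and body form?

I'd expect much stronger support for habitat. Two well-nested departures from the sea need only about two changes, so the fitted rate will be tiny and the root overwhelmingly marine. Body form has four states and many more changes, so its rate will be higher and the tips will say less about the root.

Could that contrast just come from the single-rate model and your branch lengths? To undo it, you'd need a non-marine ancestor to become plausible, which means several early lineages independently entering the sea and leaving no non-marine relatives near the base. With both exceptions well nested, reasonable changes to rates or branch lengths won't get you there. Those choices could shift the proportions among body forms, but are very unlikely to make that root more certain than the habitat one.

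So the obvious reading holds. Expect marine at a proportional likelihood of roughly 0.99 or more, and the best body form lower, by an amount that depends on which forms your earliest branches have.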